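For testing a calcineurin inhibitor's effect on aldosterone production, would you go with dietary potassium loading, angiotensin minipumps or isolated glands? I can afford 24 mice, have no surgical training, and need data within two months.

I'd use isolated glands. They need no survival surgery, give paired comparisons, and avoid the renal effects of calcineurin inhibitors, which alter potassium and renin.

Order females, since male glands may respond poorly to potassium, leaving little to inhibit. That's less certain for aldosterone than for Cyp11b2 mRNA, so confirm stimulation first. Use six mice for piloting and twelve for the experiment, keeping six spare. Halve the adrenals and preincubate for an hour in gassed Krebs buffer at 37°C with vehicle or inhibitor (for tacrolimus, pilot upward from 10 nM). Collect a baseline hour at 3 mM potassium, then give each mouse's four pieces 3 or 8 mM, with or without drug, for three hours. Measure aldosterone by ELISA, normalizing to each piece's baseline rate to offset uneven cutting.

Choose a week of dietary loading, with four groups of six females and plasma potassium measurements, if you need a whole-animal answer. Skip the minipumps.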